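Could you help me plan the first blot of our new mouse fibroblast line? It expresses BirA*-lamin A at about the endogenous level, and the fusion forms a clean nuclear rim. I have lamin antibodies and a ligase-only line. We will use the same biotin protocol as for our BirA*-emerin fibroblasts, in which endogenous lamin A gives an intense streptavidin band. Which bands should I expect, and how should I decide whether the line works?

Expect the usual pattern, with the fusion probably strongest, a clear endogenous lamin A band, and other neighbors generally weaker. That expectation fails when the bait is a poor biotin acceptor, because it can then stay faint while labeling everything around it. Your emerin cells show that lamin A takes the label readily under your conditions, so you can proceed normally without another construct.

Feed the new line and the ligase-only line biotin in parallel, and load equal amounts of protein. Run each sample in a broad lane, cut the membrane into strips, and probe separately with streptavidin and your lamin antibody. On realignment, the fusion should sit about 35 kDa above endogenous lamin A. Use the control to recognize natural carboxylases and nonspecific labeling.

Accept the line if it shows strong self-labeling and additional bands above background. If the fusion is faint and little else appears, check expression, ligase activity and biotin supply. Treat the additional bands as candidate neighbors, since their strength does not establish affinity or direct binding.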